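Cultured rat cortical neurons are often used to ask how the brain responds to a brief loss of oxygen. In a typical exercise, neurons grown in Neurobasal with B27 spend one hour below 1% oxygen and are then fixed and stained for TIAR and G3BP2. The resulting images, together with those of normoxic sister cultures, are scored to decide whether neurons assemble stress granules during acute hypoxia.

Such images usually come from dishes moved straight from incubator to chamber, so the neurons meet hypoxia in Neurobasal's roughly 0.23 mM sodium pyruvate. Pyruvate can prevent hypoxic granule formation, and a low count may therefore reflect the medium. Antioxidant-free B27 leaves that pyruvate in place.

About an hour before exposure, rinse the cultures and switch to serum-free, high-glucose DMEM with glutamine and no pyruvate. Treat normoxic controls identically. Remove half the medium just before gassing, flush for ten minutes to get below 1% oxygen, and allow one hour in total, reflushing halfway. Fix immediately, since granules dissolve within 15–30 minutes in air. Score double-positive cytoplasmic foci in at least 100 cells per condition, in triplicate.

The evidence is limited and comes from glioblastoma cells, so check it in neurons. Compare growth medium, pyruvate-free medium, and the latter with 1 mM pyruvate restored, each at both oxygen levels. The add-back distinguishes pyruvate's effect from B27 withdrawal, while the normoxic dishes reveal whether the switch itself induces granules.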